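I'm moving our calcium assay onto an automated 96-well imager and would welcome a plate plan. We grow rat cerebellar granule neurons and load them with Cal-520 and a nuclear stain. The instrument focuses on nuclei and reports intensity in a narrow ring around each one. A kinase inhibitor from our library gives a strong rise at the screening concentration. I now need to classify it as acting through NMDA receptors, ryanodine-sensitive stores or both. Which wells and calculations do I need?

Change the segmentation before filling any wells. A ring around the nucleus samples store-rich cytoplasm and leaves out the dendrites, where NMDA receptors cluster. It can report complete inhibition by store blockers and none by MK-801 even when plenty of calcium enters through those receptors. Adding wells would only make that misclassification look more certain.

**Set up the images.** Choose a focus offset that captures processes. Build three masks from pretreatment frames with fixed thresholds: cell bodies, neurites alone, and everything cellular in the field. The last can be dominated by bright somata, so export all three. Each must register an NMDA challenge.

**Lay out the plate.** Cross vehicle and a concentration series with four conditions: unblocked, MK-801 at 0.5 µM, ryanodine at 200 µM with bastadin 12 at 2.5 µM, and all blockers together. Go above the screening concentration, where somatic sensitivity to MK-801 may first appear. Reserve glutamate wells to prove that the antagonist works.

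**Extract the responses.** After background correction, divide each mask's change from baseline by its baseline. Schedule reads around one and five minutes to catch both rise and plateau.

**Run an uptake plate.** Duplicate the layout and deliver ⁴⁵Ca together with your hit. Ten minutes later, rinse with ice-cold calcium-free buffer containing 2 mM EGTA, then lyse and count. Neurite imaging has not been validated as a replacement, and whole-well fluorescence is too insensitive and prone to drift to settle the matter.

**Score the hit.** Fractional block is 1 − (hit with blocker − blocker alone)/(hit − vehicle). Score uptake and imaging separately, since they measure different quantities. Evoked uptake that MK-801 removes means direct or indirect NMDA receptor involvement, probably independent of release if it survives store blockade. When that accompanies a store-dependent somatic rise, classify the hit as "both."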